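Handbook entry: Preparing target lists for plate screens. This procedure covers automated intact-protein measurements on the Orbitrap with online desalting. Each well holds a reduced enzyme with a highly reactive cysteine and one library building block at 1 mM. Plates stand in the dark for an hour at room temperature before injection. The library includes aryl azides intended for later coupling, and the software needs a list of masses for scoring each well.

New peaks can arise in azide wells when the thiol attacks the aryl azide, even without copper or alkyne.

1. Enter a shift of average azide mass minus 28.01 Da, because nitrogen leaves as the sulfenamide adduct forms.
2. Enter −32.06 Da and search below the reduced parent, because a sulfur-loss species can accompany the adduct.
3. Retain 0 Da, because some protein may remain unmodified.
4. Confirm hits against vehicle-only and thiol-blocked wells, which should lack both peaks. Evidence for this reaction in proteins is narrow, so each enzyme needs checking.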